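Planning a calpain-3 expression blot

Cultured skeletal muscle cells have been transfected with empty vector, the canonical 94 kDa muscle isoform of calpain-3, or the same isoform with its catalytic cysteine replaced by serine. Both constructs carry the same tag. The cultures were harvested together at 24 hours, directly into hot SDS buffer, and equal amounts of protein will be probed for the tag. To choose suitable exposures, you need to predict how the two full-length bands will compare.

Expect a weak full-length band from the wild type and a much stronger one from the mutant.

An active-site mutation removes only the cleavage that depends on the enzyme's own activity. With a splice variant or an unfamiliar host cell, autolysis may be slower and other proteases may do much of the cutting, so the two lanes can look alike. Here, however, the construct is the canonical isoform in muscle cells, where rapid autolysis is known to dominate. The usual prediction applies.

Run the three samples side by side, using the empty vector to identify background bands. Take a short exposure that keeps the mutant's 94 kDa band below saturation, and a longer one to reveal the wild type and any fragments that retain the tag. From unsaturated images, calculate each lane's cleaved fraction as fragment signal divided by the sum of fragment and full-length signals. It should be high for the wild type and low for the mutant, and you can attribute that difference to autolysis.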